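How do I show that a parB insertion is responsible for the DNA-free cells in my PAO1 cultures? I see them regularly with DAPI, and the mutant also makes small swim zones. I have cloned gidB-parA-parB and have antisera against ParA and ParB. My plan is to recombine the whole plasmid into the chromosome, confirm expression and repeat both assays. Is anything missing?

You are missing the second crossover. A parB mutant with that region integrated can make apparently normal amounts of both proteins and still shed anucleate cells and swim badly. You might then wrongly blame another mutation. Partitioning is sensitive to dosage, and blots can miss small imbalances or altered timing, although the actual reason for this failure is unknown.

Use a vector carrying sacB, isolate the integrant, and counterselect on sucrose. Excision can leave either allele, so use PCR and sequencing to identify clones without the vector, duplication or insertion. Then compare parent, mutant, integrant and revertant in the same medium and growth phase. Count at least 5,000 revertant cells, since seeing no anucleate cells among N only limits their frequency to about 3/N with 95% confidence. Score swimming and swarming separately.

Recovery in the revertant maps the defect to the replaced region, though effects on ParA or neighboring genes remain possible. The warning about integrants rests on one allele in one background, and your comparison will show whether yours improves at all.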